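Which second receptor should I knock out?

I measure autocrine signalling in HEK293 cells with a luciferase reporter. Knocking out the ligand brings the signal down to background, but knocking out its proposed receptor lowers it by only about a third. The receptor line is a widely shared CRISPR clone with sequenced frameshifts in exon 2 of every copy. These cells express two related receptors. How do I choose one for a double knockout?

Best answer: Check your clone for receptor protein before choosing either. A downstream start or exon skipping can bypass a frameshift, leaving enough activity to drive your reporter. Blot beside parental cells, using an antibody that would recognize shorter products. If protein or doubt remains, delete the coding region, confirm protein loss, and assay two independent clones alongside the old clone, the ligand knockout and parental cells. If the signal reaches background, the gap needs no second receptor. Make double knockouts only if this verified null still signals more than the ligand knockout.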